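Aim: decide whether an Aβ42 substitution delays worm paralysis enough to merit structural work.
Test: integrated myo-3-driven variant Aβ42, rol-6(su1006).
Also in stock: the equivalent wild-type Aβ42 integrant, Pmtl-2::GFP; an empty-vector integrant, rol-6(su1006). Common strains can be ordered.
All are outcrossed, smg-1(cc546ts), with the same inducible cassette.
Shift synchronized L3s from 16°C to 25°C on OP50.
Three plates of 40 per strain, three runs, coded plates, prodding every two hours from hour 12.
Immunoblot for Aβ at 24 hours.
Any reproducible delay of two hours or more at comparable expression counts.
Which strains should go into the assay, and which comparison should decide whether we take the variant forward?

The two Aβ strains share a cassette and the smg-1 background, but they differ in their markers as well as in the substitution. The variant animals carry rol-6(su1006) and roll, whereas the wild-type Aβ animals carry an intestinal GFP marker and crawl normally.

Does that matter when the endpoint is paralysis? It could, because rollers have a twisted cuticle and body wall, and respond to prodding with a different movement. The point at which weakening muscle gets scored as paralysed may shift in either direction, and your threshold is only one scoring interval. Coding the plates cannot conceal rolling, three runs would repeat the same bias, and equal Aβ on a blot would not exclude it.

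Could the empty-vector roller supply a correction? It shows whether rolling and the temperature shift cause paralysis without Aβ. However, those animals should barely paralyse at all, so they cannot show how the marker changes the timing once Aβ is damaging the muscle. Comparing the variant against them only tells you whether it remains toxic.

What is missing is wild-type Aβ42 in a roller. The commonly distributed strain CL4176 has inducible myo-3-driven Aβ42, smg-1(cc546ts) and rol-6(su1006), so an order can remove the mismatch without any new strain construction.

Independent integrants still differ in copy number and insertion site. Your immunoblot addresses the main consequence, unequal expression, and outcrossing reduces unlinked background differences. An insertion effect remains a risk, but a tolerable one for deciding what merits further work.

Order CL4176 and run it alongside the variant and the empty-vector roller, leaving out the GFP-marked strain. Let the variant against CL4176 decide, comparing median paralysis times within each run. Take the substitution forward if it is reproducibly at least two hours later at comparable Aβ levels. If the delay is absent, or comes with clearly less Aβ, it has not met your criterion for structural work.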